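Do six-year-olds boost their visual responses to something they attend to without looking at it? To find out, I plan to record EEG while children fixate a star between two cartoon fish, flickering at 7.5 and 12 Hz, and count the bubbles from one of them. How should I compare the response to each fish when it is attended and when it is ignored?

A quick test at the strongest electrodes could wrongly suggest that children show no boost, because it assumes attention acts at the peak, even with conditions pooled. In adults' scalp current density, with constant lower-field tags of 10 Hz left and 12 Hz right, the peak is contralateral and the boost ipsilateral. For children, that separation is a possibility to check. Make each child's attended-minus-ignored maps of evoked power and inter-trial coherence, separately for each fish, and run a two-tailed cluster-based permutation test across all electrodes.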